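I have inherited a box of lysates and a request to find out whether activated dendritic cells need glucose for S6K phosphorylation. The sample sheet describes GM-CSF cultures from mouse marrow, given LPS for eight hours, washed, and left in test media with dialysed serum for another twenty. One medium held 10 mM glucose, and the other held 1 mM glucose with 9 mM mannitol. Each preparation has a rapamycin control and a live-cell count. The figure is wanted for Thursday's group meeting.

My first question is whether the deprived cells had been given something else to live on. Had the balance been made up with galactose, I would hesitate. Activated dendritic cells in galactose stop making nitric oxide and get enough ATP from respiration to leave AMPK quiet, so S6K can stay phosphorylated without glucose.

The sheet says mannitol, though. These cells do not use it as fuel, and it simply matches the osmolarity. This is an ordinary low-glucose comparison, and the lysates I have will answer the question.

I will check that the counts show similar viability, load equal protein, and probe for pS6K, pS6 and pACC with their totals. Each 1 mM sample will sit beside the 10 mM sample from the same preparation, with the rapamycin lane marking the floor. If pS6K drops while pACC climbs, I will report that glucose shortage suppresses mTORC1, consistent with AMPK activation. If pS6K holds, I will report that 1 mM was enough to sustain it at this time point. I can start the gels today.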